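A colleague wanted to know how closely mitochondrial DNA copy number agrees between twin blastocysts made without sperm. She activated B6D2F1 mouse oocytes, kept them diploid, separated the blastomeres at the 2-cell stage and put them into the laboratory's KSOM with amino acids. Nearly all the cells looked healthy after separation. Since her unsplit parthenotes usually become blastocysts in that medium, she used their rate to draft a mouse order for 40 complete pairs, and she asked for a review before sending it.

The order should wait, because its blastocyst rate comes from the wrong embryos. Split parthenotes can largely fail in KSOM(aa) that supports both intact parthenotes and split fertilized embryos. Neither group predicts their yield, and healthy cells just after separation give no warning. She should proceed as follows.

1. Start with a commercial single-step human IVF medium, such as SAGE 1-Step, and compare it with at least one other. G-TL, Global, CSC and GM501 are reasonable choices, with no established winner.
2. Allocate about 25 split parthenotes to each medium from shared activation batches. Include intact parthenotes and, ideally, split fertilized embryos.
3. Split within five hours of first cleavage. Grow each blastomere in 75 µL in a round-bottomed 96-well plate for 72 hours at 37°C under 6% CO₂ in air, without oil or medium changes.
4. Count pairs giving two, one or no blastocysts in each medium. If only the split parthenotes fail, try another medium before blaming technique.
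5. Calculate q, the fraction of surviving pairs giving two blastocysts, and take its lower confidence bound for the chosen medium.
6. Collect 40/(a × s × q × r) oocytes. Here a is the fraction becoming diploid 2-cell embryos, s is pair survival after splitting, and r is the fraction of blastocyst pairs recovered through her assay.

If she stains spare pairs to check quality, she should expect sisters to differ about twofold in NANOG-positive epiblast cells and little in CDX2-positive trophectoderm. Such imbalance alone does not indicate poor culture.

Evidence for the failure is limited to one laboratory, B6C3F1 oocytes, homemade medium and atmospheric oxygen, and its cause is unknown. Her strain may behave differently. Keeping KSOM(aa) as an extra pilot arm will show whether it does before she commits the animals.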